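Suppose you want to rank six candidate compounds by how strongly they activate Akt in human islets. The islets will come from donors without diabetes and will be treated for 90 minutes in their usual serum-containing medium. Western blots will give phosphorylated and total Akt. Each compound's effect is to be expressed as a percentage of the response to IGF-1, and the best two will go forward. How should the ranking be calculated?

A percentage is only as good as its denominator, so establish the reference response first. In such cultures, IGF-1 alone can leave Akt phosphorylation near baseline, whereas IGF-1 with the insulin sensitizer MSDC-0160 raises it at both Thr308 and Ser473. Dividing by a response near zero turns noise into enormous scores. The cause is unknown, and results differ between laboratories, so check your own material.

Split each donor's islets among vehicle, IGF-1, MSDC-0160 and both agents for 90 minutes. Pilot the doses, choosing them by the rise at both Akt sites. Divide phospho-Akt by total Akt, compare within each donor, and repeat across several donors. Confirm that pretreatment with LY294002 abolishes the rise, which shows that it depends on PI3K.

For each donor and site, calculate from these ratios:

Score = 100 × (compound − vehicle) / (reference − vehicle).

Keep IGF-1 as the reference if it works reproducibly alone. If neither it nor the combination works, test the ligand and blot in responsive cells before ranking anything. If only the combination works, rank against the combination and name it as the reference.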